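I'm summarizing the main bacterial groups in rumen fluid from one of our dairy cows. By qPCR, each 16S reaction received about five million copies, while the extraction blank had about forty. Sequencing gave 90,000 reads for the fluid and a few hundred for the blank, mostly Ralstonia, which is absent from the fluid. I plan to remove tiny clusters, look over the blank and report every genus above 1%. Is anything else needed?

Go ahead with your plan. Reagent DNA misleads when a sample has so little template that stray single molecules, which may miss the blank, win a noticeable share of reads. Such samples need comparison against their own dominant contaminant, or replicate PCRs.

Your reaction received five million copies, so a genus at 1% represents roughly fifty thousand, against about forty in the entire blank. Reagent background cannot account for that. Apply your usual filter, report the genera, and include both qPCR values so that readers can see the margin.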